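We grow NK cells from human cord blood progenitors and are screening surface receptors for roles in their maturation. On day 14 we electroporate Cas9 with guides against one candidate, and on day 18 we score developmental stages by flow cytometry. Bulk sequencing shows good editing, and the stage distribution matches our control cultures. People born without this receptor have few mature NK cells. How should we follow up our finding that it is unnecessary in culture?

First establish when your cells actually lost the receptor. Editing misses some cells and leaves existing protein intact, so they may have matured while still carrying it.

Sample daily, genotype each sorted stage, and stain for the receptor. For each stage, calculate the fraction remaining as (edited intensity − background) / (control intensity − background), checking histograms for a bright, unedited population. Expect the inherited defect only if most cells become negative before the receptor is needed. If they do not, edit earlier and repeat. For now, you have shown tolerance of an unmeasured loss.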